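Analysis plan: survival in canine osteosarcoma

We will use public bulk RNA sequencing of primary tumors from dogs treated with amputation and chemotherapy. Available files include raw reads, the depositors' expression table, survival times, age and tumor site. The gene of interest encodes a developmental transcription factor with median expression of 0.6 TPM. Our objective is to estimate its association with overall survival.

Because sparse reads can leave rankings and survival conclusions dependent on processing, we will requantify with a separate pipeline, designating the deposited table as primary beforehand. Evidence for this concern is limited and comes from humans, so we will measure agreement here using Spearman and Pearson correlations and concordance about the median. In the same dogs, each log-scale source will be standardized, z = (x − mean)/SD, and entered into identical Cox models adjusted for age and site. We will report agreement and both hazard ratios with intervals, labeling conflicting conclusions processing-sensitive.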